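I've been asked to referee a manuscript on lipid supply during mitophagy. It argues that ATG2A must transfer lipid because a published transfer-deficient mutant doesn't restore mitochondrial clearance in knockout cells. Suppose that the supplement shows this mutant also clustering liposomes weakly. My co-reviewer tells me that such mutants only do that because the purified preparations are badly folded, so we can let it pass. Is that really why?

Poor folding is only a possibility. The cause is unknown, and the defect could also be intrinsic or reflect missing partners. Weak clustering means weak tethering, so as things stand this mutant can't show which activity mitophagy needs.

I'll ask the authors to check protein quality, then remeasure tethering and transfer for mutant and wild type with 100 nM WIPI4 or His-tagged LC3B, to see whether tethering recovers while transfer stays lost. Unless it does, I'll request that they call their result consistent with a transfer requirement and acknowledge impaired tethering as an alternative.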